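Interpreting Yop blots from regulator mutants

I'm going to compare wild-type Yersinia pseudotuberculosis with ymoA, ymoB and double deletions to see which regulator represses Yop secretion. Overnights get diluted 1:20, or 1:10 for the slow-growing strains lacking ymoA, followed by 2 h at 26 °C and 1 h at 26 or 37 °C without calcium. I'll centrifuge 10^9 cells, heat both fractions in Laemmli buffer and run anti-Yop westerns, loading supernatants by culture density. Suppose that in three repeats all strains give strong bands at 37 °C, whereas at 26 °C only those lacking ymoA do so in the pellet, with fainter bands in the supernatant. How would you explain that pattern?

I'll follow the Yops from synthesis onward. They can stay inside the cell, be exported, be degraded or escape through lysis. The pellet contains intracellular protein plus any secreted material that sticks to cells or aggregates. Either way, strong pellet bands at 26 °C mean that strains lacking ymoA accumulate much more Yop. Their heavier inoculum could alter growth phase, but with cell numbers matched, a twofold difference in dilution is unlikely to produce this on-off pattern.

Could the supernatant bands be leakage, given that these strains grow poorly? If the bands represent, say, a tenth of total Yop, roughly a tenth of the cells would have to break. That is a lot for a short culture in fresh medium, and slow growth doesn't itself imply lysis. Very faint bands would be more ambiguous, and probing for a cytoplasmic protein would settle their origin. However, the regulator LcrF drives both Yops and their export apparatus, so derepression without calcium should allow some real secretion. Lysis also cannot explain the increased pellet signal.

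At the final step, the supernatant is dilute and loses some protein to surfaces, so its faintness relative to the pellet isn't a direct measure of export efficiency.

I read this as YmoA repressing Yop production, and consequently secretion, at 26 °C, probably through lcrF transcription. YmoB has no evident role here, since its deletion resembles wild type and the double resembles the ymoA mutant. Secretion in the cold probably remains partial because other controls, including temperature-dependent lcrF translation, persist. At 37 °C repression is relieved in every strain.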